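*Schizosaccharomyces japonicus* grows without oxygen or added sterols, and it can reach roughly aerobic rates in Edinburgh Minimal Medium (EMM) at 37 °C. However, results differ between laboratories, and practical experience includes failure to grow in EMM under strictly anaerobic conditions. If you take this standard medium for granted, you could mistake failure in EMM for a general inability to grow without oxygen. The cause of the difference is unknown, so do not attribute it to temperature or any ingredient.

Before relying on anaerobic EMM, pilot wild-type cells in your chamber at your intended temperature. Follow replicate anaerobic cultures in EMM and yeast extract with supplements (YES) after preculture. Include aerobic EMM and, as a negative control, viable *S. pombe* passaged anaerobically in both media. If *S. pombe* keeps growing, check for oxygen and repeat. Otherwise, keep EMM if it sustains anaerobic growth. Switch medium if *S. japonicus* fails only in anaerobic EMM, even during preculture. If it also fails elsewhere, check your strain, media and setup.

When you need to switch, use YES if a rich medium is acceptable. For a defined medium, use yeast nitrogen base (YNB) without amino acids. Add 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and 75 mg/l each of uracil, histidine and leucine. Keep the whole recipe even for prototrophs, since this is the version known to work, and confirm growth in your setup. Both media support anaerobic growth at 30 °C, although this recommendation does not rest on a side-by-side comparison with EMM.

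For both the pilot and later experiments, grow cells overnight in air, then preculture them anaerobically in the same medium, purged of oxygen. Inoculate your cultures when this preculture reaches the end of exponential phase. Trust growth only if it continues after that passage, because even *S. pombe*, which needs oxygen, divides a few times after transfer.

This advice applies to prototrophic wild-type *S. japonicus*, and mutants can behave differently. Cells lacking the squalene-hopene cyclase Shc1 do not grow without oxygen even on YES.

Keep EMM for aerobic work and wherever it already supports repeated anaerobic passages while the negative control stops growing. Keep YES for anaerobic work that needs no defined medium. Otherwise, pilot EMM, and move to YES or the supplemented YNB if only anaerobic EMM fails.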